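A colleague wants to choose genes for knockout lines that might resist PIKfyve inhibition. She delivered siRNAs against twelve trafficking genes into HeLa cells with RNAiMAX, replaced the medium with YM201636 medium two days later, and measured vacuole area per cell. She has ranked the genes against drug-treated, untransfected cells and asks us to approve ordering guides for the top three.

Hold the order, because the apparent resistance could be underdosing. YM201636 has been seen to precipitate with transfection reagents, and one medium replacement leaves residue that her untransfected reference never had. She should repeat the assay, washing every well, controls included, at least three times with warm complete medium before adding drug diluted in fresh medium. Some vacuolation is no reassurance, as a partial dose also produces it. If she sees crystals, or mock-transfected cells respond less than untransfected ones, she should add washes before ranking the genes again.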